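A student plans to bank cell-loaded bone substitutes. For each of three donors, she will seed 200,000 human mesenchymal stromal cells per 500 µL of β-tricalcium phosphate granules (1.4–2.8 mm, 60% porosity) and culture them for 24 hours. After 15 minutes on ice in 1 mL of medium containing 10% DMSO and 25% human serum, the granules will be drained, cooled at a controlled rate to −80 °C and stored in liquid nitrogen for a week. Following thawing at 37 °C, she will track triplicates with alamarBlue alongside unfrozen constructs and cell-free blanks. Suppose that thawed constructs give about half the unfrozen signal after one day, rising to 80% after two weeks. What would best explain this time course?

It helps to start with how much room the cells have. Roughly, 500 µL of packed 2 mm granules offers 10 cm² of outer surface, plus accessible pores. Her 200,000 cells therefore start at up to 20,000 per cm², within a doubling or two of confluence. With doubling times of around two to four days, the controls should level off well before two weeks. Moving from 50% to 80% requires the thawed cells to gain only 0.7 of a doubling on them.

Could the early deficit just be suppressed metabolism? The drained pores hold roughly 0.2 mL, so thawing into 1 to 2 mL without rinsing would leave about 1 to 2% DMSO. That might depress the signal somewhat, but is unlikely to halve it, whereas attached cells readily die or detach after freezing.

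The dye can also run short. A millilitre contains a few tens of nanomoles of resazurin, which several hundred thousand cells could substantially deplete within hours. That would flatten the control signal and exaggerate recovery, so she should confirm that fluorescence still rises linearly with incubation time at two weeks.

The best explanation is that freezing and thawing remove roughly half the viable cells, with some temporary metabolic depression, and the survivors then proliferate while the controls slow as they run out of surface. The narrowing gap needs no growth stimulation from freezing, and the day-one value is her better guide to survival.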